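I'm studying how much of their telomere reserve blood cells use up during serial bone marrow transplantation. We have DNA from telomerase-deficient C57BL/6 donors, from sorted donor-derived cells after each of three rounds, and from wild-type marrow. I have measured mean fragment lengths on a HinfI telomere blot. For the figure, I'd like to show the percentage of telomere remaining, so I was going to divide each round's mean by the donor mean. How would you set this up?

Dividing those means would overstate the reserve. Each includes roughly 10 kb of subtelomere, so cells with almost no repeats would still seem to have plenty left. This extra length cancels in a kilobase difference, but it stays in a ratio.

Estimate it by rerunning all your samples, including wild type, on one pulsed-field gel, with equal loads measured by fluorometry after digestion. Put the shorter samples on a constant-field 0.7% gel as well, so that small fragments are counted.

After probing the denatured DNA, sum each lane's background-subtracted intensities to get I = ΣODᵢ, and calculate M = I/Σ(ODᵢ/Lᵢ), where Lᵢ is fragment size. Fit M = S + kI for each gel. Because signal falls with repeat content, S is the nontelomeric length. Confirm that the fits are straight and give similar intercepts, as uneven loading or interstitial repeats can distort them.

Then plot 100 × (M − S)/(M₀ − S), where M₀ is the donor mean, carrying through the uncertainty in S. Use nanopore sequencing for any round whose mean approaches S.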